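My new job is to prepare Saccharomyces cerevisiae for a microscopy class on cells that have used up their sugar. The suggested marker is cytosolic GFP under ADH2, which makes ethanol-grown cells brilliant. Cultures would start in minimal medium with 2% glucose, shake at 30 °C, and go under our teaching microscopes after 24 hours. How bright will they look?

That promise of brilliance assumes it doesn't matter how the cells arrive at the signal. But what cells have just lived through can change their ability to answer. Rat insulin-producing cells, for unknown reasons, can stop dividing in response to glucocorticoids after a week in serum-free culture, though they're still alive.

My cells would get their cue only as their glucose ran out, possibly with little capacity left for making protein. I should expect them to be dim, perhaps only twice background, with about thirtyfold less signal than on ethanol. Students could conclude that the sugar was still there.

So ADH2's brightness on ethanol won't predict its brightness after the diauxic shift. HXT7 and SSA1 both rise across that shift. I'll try HXT7, which peaks near 24 hours, or SSA1 if the class uses 48-hour cultures. Those timings are approximate, so I'll rehearse in the class medium, measuring glucose and imaging early, around the shift and at class time, beside a GFP-free strain.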